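When does something still present get scored as missing?

Streptavidin outlines a larval zebrafish's liver by binding its natural biotin. Livers that overproduce the protein UHRF1 lose this staining with age, probably as their specialised functions fade, so an existing organ can be recorded as absent.

A fluorescent virus lights up the cultured cells it infects. If it also fuses and kills them, their glow fades, and those still attached are counted as uninfected. In each case, the condition under study removes the evidence used for counting.

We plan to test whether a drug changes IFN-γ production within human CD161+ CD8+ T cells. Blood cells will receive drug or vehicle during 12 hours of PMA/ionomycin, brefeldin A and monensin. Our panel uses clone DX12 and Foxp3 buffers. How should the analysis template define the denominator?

This denominator rests on a marker read after treatment, and treatment can change who displays it.

| Case | Disturbance | Fading signal | False score |
|---|---|---|---|
| Fish | Excess UHRF1 | Streptavidin | No liver |
| Culture | Late infection | Fluorescence | Uninfected |
| T cells | Stimulation | Surface CD161 | CD161-negative |

A surface gate will hold too few cells. If the drug alters marker loss, a change in gate membership could pass for a change in IFN-γ production.

Unlike the other signals, CD161 is apparently internalized, and DX12 retrieves at least part of it in fixed, permeabilized cells. Settle the staining before building the template:

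- Add DX12 with anti-IFN-γ after permeabilization, for 30 minutes at 4°C.
- Compare each arm's CD161+ frequency with identically stained unstimulated cells, since recovery may be incomplete.
- Use live CD8+ T cells positive for combined surface and intracellular CD161 as the denominator.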